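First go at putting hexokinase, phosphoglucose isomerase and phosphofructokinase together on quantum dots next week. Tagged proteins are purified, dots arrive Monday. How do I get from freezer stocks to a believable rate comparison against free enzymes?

Before Monday, desalt thawed aliquots into HEPES at pH 7.5 to 8, removing imidazole and EDTA, and measure each enzyme's activity. Choose a ratio that roughly balances those activities.

Add hexokinase, isomerase, then phosphofructokinase, 10 minutes apart, each preceded by a third of the dots (buffer for the free control). Binding is fast and tight, so order probably sets which become neighbors. This doesn't always improve flux, so also try adding dots to an identical enzyme premix. Start near 100 nM total dots with 2, 4 and 8 enzymes per dot, incubate everything for two hours at 4 °C, and confirm binding by agarose gel shift.

Dilute all to about 10 nM enzyme and assay with 5 mM glucose, 1 mM ATP and 5 mM magnesium chloride. Follow 0.2 mM NADH at 340 nm using excess untagged aldolase, triosephosphate isomerase and glycerol-3-phosphate dehydrogenase, since an ADP readout would also count hexokinase alone.

Run three independent assemblies with dots-only and no-glucose blanks, and check that doubling the coupling enzymes leaves rates unchanged.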